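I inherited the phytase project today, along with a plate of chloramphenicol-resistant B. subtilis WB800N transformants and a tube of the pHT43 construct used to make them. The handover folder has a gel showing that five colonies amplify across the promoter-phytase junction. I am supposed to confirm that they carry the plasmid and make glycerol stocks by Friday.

What does that gel actually tell me? The cassette is somewhere in the cells. In this host, that could mean the chromosome, because WB800N harbors an integrated pBR322 relative with bla, ColE1, partial tetA, and neo-interrupted cat. My vector shares enough sequence to recombine there, leaving resistant cells with no replicating copy. I won't bother with bla primers, which should amplify from the empty host anyway.

So I need to see the plasmid itself. Today I will restreak all five and the untransformed strain. Then I will grow them up, give them 30 minutes in 1 mg/mL lysozyme at 37 °C, and miniprep. Uncut and digested samples go beside DNA from the handover tube. To be frozen, a clone needs free plasmid and the whole digest pattern, with both missing from the host.

If the lanes are too faint, I can rescue into E. coli and digest several isolates, though an excised circle could fool me. I don't know how many failures to expect. I will request KO7 now, so that any repeat uses a clean background.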